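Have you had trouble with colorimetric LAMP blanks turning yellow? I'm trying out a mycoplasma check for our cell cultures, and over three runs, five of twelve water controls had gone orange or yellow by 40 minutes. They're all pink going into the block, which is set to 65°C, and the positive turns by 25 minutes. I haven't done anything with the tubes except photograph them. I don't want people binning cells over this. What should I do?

Late yellow blanks are common in colorimetric LAMP, and 40 minutes may simply be too long, since many kits are read at 30. There are three likely causes, in this order:

1. The primers are amplifying each other, which usually gives late, scattered changes. Set up on ice, load a preheated block and read at 30 minutes. If it persists, try 67°C, shorter inner primers or another primer set.
2. Template is getting in from your positive or cultures. Use fresh aliquots and filter tips, bleach the bench, and close the blanks before handling samples. Keep finished tubes shut.
3. The pH is drifting without amplification, which tends to give orange. Use fresh water and tight caps.

To separate them, run eight blanks with current reagents, eight with fresh reagents prepared at a clean bench, and four without primers, photographing every five minutes. If only the current reagents turn, suspect contamination. Late changes in both primed groups suggest the primers, while changes without primers suggest pH.

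If it's the primers and you order your own, shortening FIP and BIP can reduce false amplification. Trim both their F1c and B1c segments from the 5′ ends, trying three or four lengths from 12 to 17 bases (longer if AT-rich) at 65°C, since the best varies and some sets never come clean.

Include a dilution series of your positive in spent medium, processed like a sample, because an earlier cutoff could miss light infections and medium can itself shift the colour.

Hold off reporting until about 20 blanks stay pink at your cutoff. Then test in duplicate, repeat anything orange, and quarantine positive cultures until PCR confirms them, so nobody bins cells on colour alone.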